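To build proteins with extra kinds of amino acid, researchers assign synonymous codons to separately loaded transfer RNAs. Once mixed, however, natural transfer RNAs can seize codons intended for laboratory-made ones, probably helped by their chemical modifications. Each reader's share has to be measured in the mixture.

Chemists coupling a secondary amine to make a guanidine face a rival as well. The base tetramethylpiperidine reacts with the same intermediate and cuts the yield, so they substitute a base that cannot form a stable adduct. In both jobs, a capable reagent loses out because another takes what it needs.

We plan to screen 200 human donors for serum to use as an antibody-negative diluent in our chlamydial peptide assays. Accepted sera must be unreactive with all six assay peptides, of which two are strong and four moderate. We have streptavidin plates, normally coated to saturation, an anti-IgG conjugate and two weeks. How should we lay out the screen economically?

Any saving from shared wells would make six reagents divide one surface, as the readers divide codons and the amines divide an intermediate. A donor's only target could be thinned out enough for reactive serum to enter our diluent. No harmless substitute exists here, because every peptide takes up room.

Mixed peptides typically yield less than a serum's best one alone, however comfortably antigen exceeds antibody, probably because fewer antibodies grip with both arms. Strong peptides usually remain detectable, while moderate ones may not. Even pairs give inconsistent results across labs, so verify any pooling.

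1. Keep the four moderate peptides in separate wells.
2. Try the strong pair together, each at half the usual total.
3. Compare it with both members on the same sera, including weak and single-peptide reactors.
4. Subtract no-peptide backgrounds, and set the pair's own cutoff from negatives.
5. If the pair misses reactive sera, screen all six separately.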